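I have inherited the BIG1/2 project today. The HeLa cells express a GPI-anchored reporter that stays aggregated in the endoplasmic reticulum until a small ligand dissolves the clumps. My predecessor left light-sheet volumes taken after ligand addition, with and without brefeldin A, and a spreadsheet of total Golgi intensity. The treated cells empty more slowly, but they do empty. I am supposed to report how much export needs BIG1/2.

Golgi intensity falls whether cargo leaves properly sorted or not. Without BIG1/2 activity, microtubule-dependent tubules can carry it off apparently unsorted, so a roughly twofold delay could conceal a complete block of the other route. Changing the release trick or microscope doesn't remove that problem.

First I'll confirm that these cells carry GBF1-M832L, since brefeldin A would otherwise collapse the Golgi.

The essential addition is nocodazole. I need control and inhibited cells, each with and without 10 µM, started four hours before release and maintained. I must see scattered stacks and continued export in controls.

I'll add 10 µM brefeldin A with the ligand or five minutes afterward, with cycloheximide present. In an extra arm I'll wash out brefeldin A at 60 minutes, keeping the nocodazole. Export should restart if the block is reversible.

I'll image for two hours and mask every stack with a Golgi marker. Arrival needs its own measurement, because slow delivery could look like slow exit.

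Then I'll fit F(t) = A·exp(−t/τ) + C from the peak, using the post-washout peak where appropriate. Flat traces get a fraction retained. Across independent experiments, I'll compare τ(inhibited)/τ(control) between microtubule conditions. A larger ratio, or a standstill, in nocodazole points to a bypass.

I also need to see the carriers. With microtubules intact, I'll count tubules and co-release the cation-dependent mannose 6-phosphate receptor, which normally travels separately. Shared tubules would suggest failed sorting. That evidence rests on few cells, so I'll score controls equally carefully.

Attached recycling endosomes could fall inside my mask, so I'll use Rab11 and high-resolution imaging to locate retained cargo. I expect it in the trans-Golgi network. Knockdown should corroborate the drug, though probably with only a delay.

My report can say whether microtubule-independent export requires BIG1/2. Nocodazole is too artificial to yield a percentage of normal traffic.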